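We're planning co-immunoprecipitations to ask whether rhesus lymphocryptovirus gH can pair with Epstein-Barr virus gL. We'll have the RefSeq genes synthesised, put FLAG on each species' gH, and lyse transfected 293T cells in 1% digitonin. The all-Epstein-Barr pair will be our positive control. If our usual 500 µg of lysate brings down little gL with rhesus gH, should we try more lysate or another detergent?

Both options assume that your bait is the protein the virus really encodes, and your only evidence for that is a database record. Gene synthesis turns a recording error into an actual mutant. When the error is small and in frame, the mutant has the expected size, aligns well overall and passes insert verification.

Your rhesus bait would be such a mutant. Near residue 614, the RefSeq version has an extra residue and several substitutions, including loss of a cysteine, probably because the genome was misassembled. It expresses very weakly in mammalian cells. With little bait you would recover little gL, and might conclude that the subunits can't pair across species. Extra lysate would only supply more of the defective protein, and a new detergent wouldn't correct it.

Change the bait first, preferably now. Align the reference with the long-read sequence from the same strain and several other gH proteins, and examine each differing residue. Don't use the submission behind RefSeq as confirmation, because it's the same data. Order the resequenced version, and include rhesus gL as its own positive control. Then blot dilutions of your inputs at equal total protein, and judge gL recovery against the amount of gH actually captured.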